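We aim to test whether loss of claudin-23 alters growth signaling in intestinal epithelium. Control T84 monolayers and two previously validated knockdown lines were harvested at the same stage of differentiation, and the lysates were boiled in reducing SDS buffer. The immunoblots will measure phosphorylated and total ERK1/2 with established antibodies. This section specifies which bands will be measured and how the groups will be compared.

Bands will be assigned by expected mass. A search of the whole lane, with identity established by depletion, is needed when the antibody targets a native claudin, whose assemblies may survive SDS and run far above a transfected standard. Here the detected proteins are ERK1 and ERK2, soluble kinases that run as monomers under these conditions. We will therefore quantify the usual 44 and 42 kDa doublet within the linear range, subtract background, and divide phosphorylated by total signal. Each knockdown will be compared with the control across independent cultures.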